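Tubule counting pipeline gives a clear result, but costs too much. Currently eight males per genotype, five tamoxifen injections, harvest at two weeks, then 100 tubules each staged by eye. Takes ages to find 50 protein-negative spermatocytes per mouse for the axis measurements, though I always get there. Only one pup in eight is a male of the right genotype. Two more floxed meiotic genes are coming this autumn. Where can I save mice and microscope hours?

Try harvesting much earlier. Spermatocytes can lose a protein within days without dividing. If deficient cells then die and their precursors arrest, by two weeks you mostly have cells that escaped deletion, and your 50 may be unrepresentative survivors.

The window varies by gene and driver, so compare two males each at 0, 2 and 4 days after the last injection, extending if counts hold and depletion keeps improving. Score the negative fraction by substage, target cells per tubule and TUNEL. Take the earliest day when most target cells are negative and counts are near those of controls. Pachytene cells that lost the protein after zygotene will test maintenance of the axis rather than its assembly. If negatives are always scarce, run deletion PCR on sorted spermatocytes. Plenty of intact allele early on points to induction, which a flox/null design helps by leaving one copy to excise. Deleted DNA with lingering protein calls for a later harvest.

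One in eight suggests that one parent is heterozygous for the flox. Crossing flox/flox Cre carriers to flox/flox mates gives one in four, with Cre-negative brothers as tamoxifen-treated controls. Check breeders for germline deletion, and keep one Cre-only comparison.

Next, subsample your existing data to see how often four or five males, 50 tubules and 25 spermatocytes give the same answer. The mouse is the replicate, so extra cells add little once variation between animals dominates. Allow some margin for the new harvest day and genes, where effects may be weaker. Fix one testis and spread the other from every male.

For the autumn genes, I would use a constitutive germline driver such as Stra8-iCre over flox/null, unless they are also needed in spermatogonia. That removes the injections and usually makes most spermatocytes mutant. Spo11-Cre acts later if you must spare spermatogonia, but can miss early prophase functions. Start those crosses as soon as possible, and bring Stra8-iCre through the mother to limit unwanted deletion of the inherited flox.

At the microscope, tile-scan slides unattended, shortlist negative nuclei in QuPath or Fiji, and image only those at high power. PNA staining and three or four stage bins speed up tubule scoring. Check both shortcuts against slides you have already scored.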